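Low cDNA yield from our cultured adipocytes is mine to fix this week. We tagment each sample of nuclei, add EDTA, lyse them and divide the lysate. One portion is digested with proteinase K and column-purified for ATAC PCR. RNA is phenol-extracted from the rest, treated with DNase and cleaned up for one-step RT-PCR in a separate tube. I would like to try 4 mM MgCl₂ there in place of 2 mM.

More magnesium would worry me if reverse transcription shared a compartment with tagmented chromatin, where leftover Tn5 and adapters can apparently add off-peak reads. Here, extraction removes the transposase, DNase digests the adapters, and the ATAC fragments are amplified elsewhere. There is no reason to add decoy DNA or an adapter blocker. I will simply test both magnesium concentrations on the same RNA, include controls without reverse transcriptase, and keep whichever gives more specific product.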